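Dear colleague,

To learn whether a mutant protein still binds its partner, we usually pull one out of a cell extract and look for the other. With a fragment of Alix, which holds Gag at two places, that test stays positive after one contact breaks. The intact contact is enough.

Lamins, which form a mesh lining the nucleus, offer a similar surprise. A mutant that assembles poorly can still occupy the nuclear rim because a lipid anchor holds it there. The defect emerges when the anchor is removed. In each case, a second means of attachment covers for the first.

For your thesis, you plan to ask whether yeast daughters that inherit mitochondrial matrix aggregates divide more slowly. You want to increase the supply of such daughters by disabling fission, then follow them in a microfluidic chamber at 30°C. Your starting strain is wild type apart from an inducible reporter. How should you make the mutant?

You are counting on one cut to release something that can be held in two ways. Fission is your broken contact or failed assembly, and mitochondrial nets are your anchor. They form when fusion proceeds without division, and aggregates concentrate in them. Deleting DNM1 alone could therefore yield even fewer affected daughters than wild type, and persuade you that fission never helped retention.

The lamin's anchor was there all along, whereas yours appears with the mutation and must be prevented by stopping fusion. Delete DNM1 and then FZO1, since the reverse order costs mitochondrial DNA. This strain stays tubular and should pass on more aggregates. Make dnm1Δ mgm1Δ too, to probe the clustering that remains through the matrix, and expect the highest inheritance there. Verify the shapes, score 150–300 cells per strain, and compare daughters with and without aggregates within each genotype.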